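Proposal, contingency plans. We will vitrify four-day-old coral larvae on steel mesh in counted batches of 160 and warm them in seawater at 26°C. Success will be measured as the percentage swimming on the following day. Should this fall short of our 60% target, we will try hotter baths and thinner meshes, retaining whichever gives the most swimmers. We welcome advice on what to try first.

Review. This plan optimises a count of items while varying conditions that may affect whether those items stay whole. A search of that kind rewards anything that raises the score, including breaking one live item into several. The winning bath or mesh could be the one that produces the most pieces, and a gentler method giving fewer, intact larvae would be discarded.

After vitrification, coral larvae can apparently separate into fragments that have the shape and swimming of small larvae. Even a disappointing percentage may overstate survival, because deaths can outnumber the added pieces.

The first thing to change is therefore the scoring. For the original method and each variant, film at 24 hours and accept only normally shaped bodies swimming forward. Estimate volumes from calibrated photographs of about 100 swimmers and 100 untreated siblings of equal age. A brief dip at 50°C is then reasonable to try, though it too can give undersized swimmers. Tabulate each method's swimmer yield next to its treated-to-control median volume ratio, and declare the survival target met only when the count reaches 60% and the volumes resemble those of the controls.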